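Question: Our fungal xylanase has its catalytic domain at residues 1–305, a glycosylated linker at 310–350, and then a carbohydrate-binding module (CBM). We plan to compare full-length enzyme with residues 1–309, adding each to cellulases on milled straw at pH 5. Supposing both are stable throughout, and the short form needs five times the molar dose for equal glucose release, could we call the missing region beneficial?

Best answer: You are judging a region by a truncation, which can mislead when a remaining piece handicaps the rest. In yeast display, for instance, a short hydrophobic stretch left on a receptor fragment can keep it from the surface, probably through aggregation.

The equivalent in a xylanase is a glycosylated linker left dangling after CBM removal. It can depress performance on biomass and inflate the module's apparent value, although reports are mixed and constructs that retain one need checking individually.

Yours retains none. It stops at 309, before the linker begins and four residues clear of the domain, so it is already the bare-domain control. Run the comparison as planned, and report that result as a fivefold net benefit of the CBM with its linker, at that glucose yield and under your conditions.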